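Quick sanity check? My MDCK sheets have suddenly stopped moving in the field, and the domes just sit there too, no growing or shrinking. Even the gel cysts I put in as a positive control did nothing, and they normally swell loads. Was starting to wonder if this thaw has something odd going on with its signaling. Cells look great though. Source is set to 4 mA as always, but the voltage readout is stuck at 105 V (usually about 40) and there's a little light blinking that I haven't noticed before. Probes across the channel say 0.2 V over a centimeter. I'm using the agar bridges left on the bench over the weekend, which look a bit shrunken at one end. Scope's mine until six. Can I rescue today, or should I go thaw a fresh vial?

You can very likely rescue today, so leave the vial frozen. Those bridges have almost certainly dried out, raising the resistance until the source hit its voltage limit, hence the 105 V and blinking light. It can't deliver 4 mA, and at just 0.2 V/cm it makes sense that sheets, domes and cysts all stopped responding together.

Switch off the output and replace both bridges. Melt 1 to 2% agar in your usual bridge saline, fill the tubes without bubbles and allow 20 to 30 minutes to set and cool. Meanwhile, top up the reservoirs and refresh the chamber medium.

With the ends well submerged, you should be back near 40 V, with no blinking and your usual probe reading. If it still sits at 105 V, switch off and look for an air lock in the channel, a loose lead or spent electrodes. Testing with both bridges in one dish of saline will narrow it down: if the voltage falls, the blockage is in the chamber. Otherwise, check the leads and swap or rechloridize the electrodes.

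Once the field is back, take a new baseline and rerun the same samples, with cyst swelling as your confirmation. Pour spare bridges while you're at it, and store them submerged in saline in the fridge.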